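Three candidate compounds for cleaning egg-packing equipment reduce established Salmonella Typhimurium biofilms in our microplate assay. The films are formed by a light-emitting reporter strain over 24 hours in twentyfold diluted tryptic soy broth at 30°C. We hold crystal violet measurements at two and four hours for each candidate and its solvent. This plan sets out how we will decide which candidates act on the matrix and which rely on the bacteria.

Classification will depend on verified metabolic arrest. Sodium azide at preservative strength is unsuitable, since still-responsive cells could make any candidate appear to act directly. We expect to need about 6% (w/v) for 2 hours. Because that estimate has little replication, we will first test 0.5–10% against azide-free wells, measuring luminescence every 15 minutes overnight. The smallest dose and exposure giving lasting background readings will be used.

Pretreated films will receive candidate or solvent, in either full-strength azide or fresh medium. The outcome at each time will be 100 × candidate absorbance / matched solvent absorbance, with blanks subtracted. A run will count only if azide alone retains biomass and a parallel plate containing azide and candidate remains dark.

A candidate will be classed as metabolism-dependent if dispersal is absent under azide and reappears in fresh medium. Dispersal during arrest will suggest independence. Failure in both will prompt viability checks and retesting on unexposed films. Equimolar sodium chloride will control for salt stress.

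Staff will weigh the potentially lethal azide in a fume hood and remove it before acidic destaining.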